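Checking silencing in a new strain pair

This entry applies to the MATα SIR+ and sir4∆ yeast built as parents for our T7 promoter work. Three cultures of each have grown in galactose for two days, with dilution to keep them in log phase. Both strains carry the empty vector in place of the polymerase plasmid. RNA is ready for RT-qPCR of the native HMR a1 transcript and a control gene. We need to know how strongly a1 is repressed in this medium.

1. Use the RNA you have. Long growth in galactose understates protection when it keeps T7 polymerase acting on a silenced promoter for generations. These cells make no T7 polymerase, and the readout is a native gene, so the ordinary steady-state comparison is right.
2. Treat the RNA with DNase and reverse-transcribe equal amounts. Include reactions without reverse transcriptase, because a little genomic DNA can overwhelm the signal from a silent gene.
3. Amplify a1 and the control from every culture. The control corrects for differences in input, while independent cultures show biological variation.
4. Run a dilution series of sir4∆ RNA to establish the linear range and detection limit, since a1 should be very scarce in SIR+ cells.
5. Calculate repression as (a1/control in sir4∆)/(a1/control in SIR+). If the SIR+ signal is undetectable, substitute the detection limit and give the answer as a lower bound.
6. Report the value and its spread as steady-state repression of native a1 in galactose, because that is the gene and condition you measured.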